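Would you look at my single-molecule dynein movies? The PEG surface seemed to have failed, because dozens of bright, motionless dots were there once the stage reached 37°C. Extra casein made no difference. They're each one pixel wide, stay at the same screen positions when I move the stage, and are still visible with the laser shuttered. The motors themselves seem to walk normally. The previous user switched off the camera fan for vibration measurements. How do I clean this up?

From your description, those are hot pixels, and your PEG is probably fine. Anything stuck to the glass would move with the stage, spread over several pixels and vanish with the laser shuttered. With the fan off, the sensor has most likely warmed up, raising its dark current.

Turn the fan back on, check that cooling is enabled, and wait until the sensor holds its usual setpoint, typically 10 to 20 minutes. Then take shuttered frames at your normal exposure and gain, with the stage at 37°C. Most dots should be gone, and the camera's defect correction, if it has one, can handle stragglers. If it won't reach temperature, check the vents and any water cooling before calling the manufacturer. You can drop the extra casein.

Your existing movies should be usable. Locate the bad pixels in a median projection of each movie, then mask them or replace them with their neighbors' median in a copy before tracking, since they can pull the fit as a motor passes. Dark subtraction only works well at a matching sensor temperature, so record about 100 dark frames before restarting the fan if the camera is still warm. Check that the fan setting wasn't saved in the startup configuration, too.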